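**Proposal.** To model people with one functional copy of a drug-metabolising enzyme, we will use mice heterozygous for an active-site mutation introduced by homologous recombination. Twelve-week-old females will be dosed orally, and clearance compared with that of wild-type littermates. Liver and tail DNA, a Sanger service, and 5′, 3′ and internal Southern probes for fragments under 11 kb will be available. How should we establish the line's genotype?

**Review.** The tools you list all detect sequences near the edit without counting them. Combining methods with one blind spot raises confidence while leaving the blind spot intact. Two calcineurin inhibitors, for example, can both suggest that a fungus hardly needs the enzyme, possibly because neither inhibits it fully inside the cell. Gene deletion bypasses that problem and shows a greater need.

Your probes and sequencing could concur just as falsely. Targeting can duplicate a region longer than your fragments, placing a normal copy in tandem with the mutant. The untargeted chromosome conceals it by giving the same band and base. Your mice could then have two functional copies, and you would underestimate the effect of losing one on clearance.

Please do not accept correct fragments and a double peak as proof of replacement. Before dosing, run allele-specific digital PCR with a reference gene and wild-type DNA. Require one normal and one mutant copy, and reject a line with two normal copies and one mutant. If a null lacking this region is available, you could instead cross to it and show that knock-in/null offspring have no normal sequence.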